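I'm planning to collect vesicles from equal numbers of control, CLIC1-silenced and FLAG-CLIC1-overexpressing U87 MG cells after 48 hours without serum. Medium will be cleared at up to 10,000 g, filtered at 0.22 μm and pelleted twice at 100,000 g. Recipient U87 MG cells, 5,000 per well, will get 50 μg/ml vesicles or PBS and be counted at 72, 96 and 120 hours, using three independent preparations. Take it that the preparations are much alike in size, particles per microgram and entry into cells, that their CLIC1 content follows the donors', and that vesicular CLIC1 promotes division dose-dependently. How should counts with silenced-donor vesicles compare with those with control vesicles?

With particle number, size and uptake alike, equal protein doses deliver similar numbers of vesicles, and those from silenced donors deliver less CLIC1. A misleading result would have to arise from something those checks miss.

One possibility is that silencing RNA travels in the vesicles and lowers the recipients' own CLIC1. Substantial knockdown would require efficient packaging and delivery to the cytoplasm, which is unlikely from incidental carry-over in twice-pelleted material. It would also tend to widen the expected gap rather than reverse it.

Another is that crowding conceals a difference in division. With a rough doubling time of 30 to 40 hours, 5,000 cells become about 40,000 to 80,000 by 120 hours. That could compress the last count in a 96-well plate, but it should matter little in larger wells or at 72 hours.

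Counts with silenced-donor vesicles should therefore be lower than with control vesicles, with the gap widening while growth remains exponential. They will probably lie near or somewhat above the PBS counts, depending on residual CLIC1 and other cargo, while vesicles from overexpressing donors should give the highest counts.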